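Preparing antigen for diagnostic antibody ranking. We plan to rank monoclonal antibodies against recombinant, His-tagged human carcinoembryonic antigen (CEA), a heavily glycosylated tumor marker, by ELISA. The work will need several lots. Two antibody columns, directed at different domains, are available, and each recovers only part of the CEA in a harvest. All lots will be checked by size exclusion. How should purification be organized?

Use one column for the whole ranking, and test the other before substituting it. In HIV-1 Env trimers, the column antibody can shift binding at distant epitopes while overall shape looks normal. For CEA this is a risk to check, as follows.

1. Split a small harvest between the columns. Partial recovery selects whole molecules, so any feature correlated with capture can differ between the eluates.
2. Keep elution and size exclusion identical, so that the column is the only variable. Matching peaks support matching overall shape, but cannot establish equal binding.
3. Capture equal amounts by the His tag and titrate your candidates, plus both column antibodies, in a replicated ELISA. Include candidates against remote domains, and look for both gains and losses.
4. Confirm differences with a second harvest and surface plasmon resonance, which shows binding level and dissociation but uses extra material and removes no bias. The Env recipe is elution with 3 M MgCl2, size exclusion, His capture of about 250 response units, and IgG against each epitope cluster at 500 nM, with 300 s association and 600 s dissociation. Treat these as starting conditions, and check that CEA tolerates the elution.
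5. If you need to compare glycans, use site-specific LC-MS, starting from the roughly 50 μg used for Env, because single sites can run against the global profile. A glycosidase-based method can give the glycan class at some missed sites. Glycan differences would not prove the cause, since a column might instead select or induce a long-lived conformation.
6. Choose the column. If binding matches throughout, go by yield and cost. If it differs and you need broad coverage, first try a less selective column or one mixed stock, and retest, since neither is a proven fix. Otherwise, adopt the column that best preserves the epitopes your diagnostic needs.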